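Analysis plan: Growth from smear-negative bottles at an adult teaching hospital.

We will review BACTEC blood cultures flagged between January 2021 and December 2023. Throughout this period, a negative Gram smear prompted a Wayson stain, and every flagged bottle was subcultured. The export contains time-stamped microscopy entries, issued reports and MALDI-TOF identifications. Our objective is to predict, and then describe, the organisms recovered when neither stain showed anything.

Organism groups differ so much in how often they escape staining that the commonest isolates need not be the commonest misses. Wayson reveals most Gram-negative bacteria overlooked on Gram, but only a minority of overlooked yeasts. We therefore predict that roughly half of the doubly missed isolates will be yeasts, mainly Candida albicans, with few coagulase-negative staphylococci. This expectation has limited support, and our counts will test it.

After excluding quality control bottles, we will take the earliest Gram entry, since later entries may have been influenced by Wayson. Each isolate will be classed as visible on Gram (G), visible only on Wayson (W), or missed twice (M). C. albicans will form its own group.

The primary outcomes are each group's double-miss rate, M/(G+W+M), and its share of all double misses. The secondary outcome is its rescue rate, W/(W+M), which may partly reflect simply looking again.

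Rescued, missed and no-growth cultures must sum to all eligible cultures with an initially negative smear. If 95% intervals leave the ranking unresolved, we will include earlier years.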